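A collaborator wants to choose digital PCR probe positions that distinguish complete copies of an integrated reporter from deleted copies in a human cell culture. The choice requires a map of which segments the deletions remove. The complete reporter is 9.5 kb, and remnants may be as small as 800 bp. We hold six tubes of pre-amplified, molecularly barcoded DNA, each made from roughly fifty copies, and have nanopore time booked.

1. Keep each tube unfractionated, because probe placement needs all sizes represented. Forecasts of short-product takeover from guessed efficiencies are too pessimistic for purified rounds.
2. Run ten long-range cycles with universal primers, allowing ten minutes at 65°C for complete extension.
3. Clean with 1.0× beads and seed fresh mix with one third. This probably sustains long templates by removing artifacts and renewing reagents.
4. Complete four rounds to reach ligation quantities.
5. Confirm that long bands remain, then sequence and place probes using deletion boundaries, since read proportions may be biased.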